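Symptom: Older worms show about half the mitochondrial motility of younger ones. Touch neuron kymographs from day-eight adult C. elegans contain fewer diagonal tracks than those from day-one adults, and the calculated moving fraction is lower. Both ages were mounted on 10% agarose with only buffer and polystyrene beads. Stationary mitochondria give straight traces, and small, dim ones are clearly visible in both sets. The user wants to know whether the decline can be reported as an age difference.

Most people would first calculate a moving fraction for each worm and test it between ages, and that is the right action here. A twofold gap can come from sample preparation when only one group receives levamisole, which can roughly double the moving fraction in larval touch neurons. These mounts contained only buffer and beads at both ages, so that explanation does not apply.

Trim the recordings to a common duration and axonal region. Have someone unaware of the ages count the mitochondria that pass a fixed movement cutoff, then divide by all mitochondria in that region. Enter one value per animal into a two-sample test, or use a model with a batch term if the worms came from several cohorts.

Show the moving and total counts beside the fractions, because an accumulation of stationary mitochondria can lower the fraction without any loss of movers. List anterograde and retrograde speeds separately.

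If the confidence interval excludes zero difference, report a lower moving fraction in the older animals and state the mounting conditions. The recordings do not need repeating.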